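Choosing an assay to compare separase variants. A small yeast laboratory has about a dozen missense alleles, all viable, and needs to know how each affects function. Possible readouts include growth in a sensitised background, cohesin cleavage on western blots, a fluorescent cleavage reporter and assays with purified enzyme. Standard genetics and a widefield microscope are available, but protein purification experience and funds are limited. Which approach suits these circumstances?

I would rank all twelve by growth in a sensitised background, then test cohesin cleavage by western blot on the most informative three or four.

Put each allele under its native promoter in a temperature-sensitive esp1-1 or separase degron strain, preferably integrated in single copy, since extra plasmid copies can hide mild defects. Spot fivefold dilutions from an OD600 of about 0.5 and grow for two to three days at 25, 30, 33 and 37°C, or across 0 to 500 µM auxin. Include wild type, empty vector and two independent transformants per allele. Give every construct the same epitope tag, checked for function on wild type, so that one blot identifies unstable variants.

Alleles that look normal may be slightly weak or hyperactive, so substitute them for ESP1 in a securin (Pds1) degron strain at 25°C. Partial depletion can leave too much active separase, but this may vary between strains, so first confirm that extra wild-type ESP1 worsens growth on auxin. Better growth then indicates less activity, and worse growth more. Avoid pds1Δ, which can be sick with either kind.

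For cleavage, release cells carrying tagged Scc1 from alpha factor with the background separase inactivated, and sample every 10 to 15 minutes for two hours. Compare Scc1 loss with Pds1 destruction to distinguish poor cleavage from a cell cycle delay. The C-terminal fragment is short-lived, so follow the full-length band, or delete UBR1 to stabilise the fragment. Blots can miss mild hyperactivity.

A fluorescent reporter suits your microscope and is the better follow-up if growth differences are slight or you need single-cell timing. Imaging also helps with alleles that grow poorly but cleave normally, which may affect Cdc14 release or the spindle. Leave purified enzyme to a collaborator, should one allele warrant kinetics.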